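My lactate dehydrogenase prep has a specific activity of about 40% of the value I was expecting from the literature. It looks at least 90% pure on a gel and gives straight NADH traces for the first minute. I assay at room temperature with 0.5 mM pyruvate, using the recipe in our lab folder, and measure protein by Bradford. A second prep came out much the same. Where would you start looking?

I'd start with the assay conditions, especially temperature. Literature values are often measured at 37 °C, and room temperature could easily halve the rate. Repeat at the paper's temperature, pH and buffer.

Next, try 0.1 to 5 mM pyruvate with about 0.15 mM fresh NADH. Your 0.5 mM may be subsaturating, particularly for the muscle isoform, while excess pyruvate inhibits. If your enzyme is bacterial, check whether it needs fructose 1,6-bisphosphate.

Then check the Bradford against A280 with the calculated extinction coefficient, since a BSA standard can bias the result considerably.

If a gap remains, assay commercial LDH of the same type alongside. If only yours is low, suspect inactive protein, which a gel won't reveal. Try gel filtration, and dilute into cold buffer containing 1 mg/mL BSA just before assaying.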